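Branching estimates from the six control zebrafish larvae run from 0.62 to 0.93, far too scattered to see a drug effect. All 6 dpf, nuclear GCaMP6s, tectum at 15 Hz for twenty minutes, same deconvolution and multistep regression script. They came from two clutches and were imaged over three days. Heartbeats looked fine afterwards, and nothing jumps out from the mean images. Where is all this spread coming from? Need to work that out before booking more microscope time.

My best bet is deconvolution and fitting. At 15 Hz, your estimates imply timescales of 0.14 to 0.9 seconds, well below nuclear GCaMP6s decay.

Plot each fish's population trace and regression coefficients against lag, then refit five-minute blocks.

- Poor exponential fits, or estimates tracking noise, suggest deconvolution. Fix one decay constant across fish, match cell quality thresholds and skip the first few lags.
- Low estimates in fish with fewer cells suggest sampling bias, which arises when a small, fixed population is summed into slow frames. Refit random subsets of increasing size, then compare fish at one count where estimates level off.
- Jumps between blocks suggest struggles or drift. Exclude movement, detrend and fit with an offset.
- Stable, well-fitted differences at matched counts suggest biology. Check against day and clutch, and standardise temperature, lighting and settling time.

If the spread persists, image each fish before and after drug, with vehicle controls. If estimates swing with deconvolution settings, pilot a faster cytosolic indicator before booking a full series.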